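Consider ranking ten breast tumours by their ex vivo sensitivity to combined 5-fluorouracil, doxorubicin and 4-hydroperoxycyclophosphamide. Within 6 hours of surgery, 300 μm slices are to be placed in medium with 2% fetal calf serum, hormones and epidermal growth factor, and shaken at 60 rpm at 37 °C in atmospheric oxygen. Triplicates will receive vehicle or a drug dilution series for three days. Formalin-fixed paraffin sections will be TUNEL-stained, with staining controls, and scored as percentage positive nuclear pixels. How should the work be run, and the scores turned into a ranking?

Each treated slice carries death from surgery, slicing and culture as well as from the drugs. Vehicle slices from the same tumour share the first three, but simple subtraction does not fully cancel them, because a high background leaves fewer cells available to kill. This would seriously obscure a ranking if background approached the drug response. Thin slices shaken in supplemented medium should generally remain viable for three days, so a modest, correctable background is more likely. Day-zero slices will expose individual failures.

Tumour composition cancels less well. Stroma and lymphocytes contribute nuclear pixels in different proportions between tumours, and a twofold difference in carcinoma content could reorder similar responses. Scoring carcinoma regions identified on adjacent H&E sections largely removes this problem. Drug activation needs no such correction, since 4-hydroperoxycyclophosphamide does not require the liver.

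In practice, slices from different depths should be distributed across conditions and exposed to a fixed-ratio dilution series, with the cyclophosphamide derivative freshly dissolved and vehicle matched throughout. Fixation, staining and image thresholds should be uniform, with DNase-treated and enzyme-omitted controls. Cut edges and pre-existing necrosis should be excluded, and tumours with badly deteriorated vehicle slices reported as unevaluable.

For each concentration, calculate drug-induced death as 100 × (T − V)/(100 − V), where T and V are the treated and matched vehicle percentages. Fit a curve for each tumour and rank by area under it over the same log-concentration range, with the largest area the most sensitive. The concentration giving 50% corrected positivity is a useful secondary measure where it is reached. Report vehicle values alongside, and treat indistinguishable curves as ties. This should give a sound ranking of three-day ex vivo killing by the combination, with the extremes better resolved than neighbouring tumours.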